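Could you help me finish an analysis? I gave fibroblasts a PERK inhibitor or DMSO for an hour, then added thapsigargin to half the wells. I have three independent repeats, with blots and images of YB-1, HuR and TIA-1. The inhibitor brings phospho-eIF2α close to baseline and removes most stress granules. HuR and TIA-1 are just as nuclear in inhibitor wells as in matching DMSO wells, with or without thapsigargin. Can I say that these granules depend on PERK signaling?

Your data support that reading, and the standard analysis is appropriate.

Granule loss becomes hard to assign to a kinase when the drug also drives nuclear RNA-binding proteins into the cytoplasm. The PKR inhibitor C16, given at 5 μM an hour ahead, can largely prevent granules while leaving eIF2α phosphorylation intact. Like actinomycin D, it displaces HuR and TIA-1, so knowing the stressor's kinase is insufficient to predict its effect. Your inhibitor leaves both proteins where they are in controls, and phosphorylation falls along with the granules. You can therefore proceed as follows.

1. Outline the cells and detect granules in the YB-1 channel, using identical settings throughout. Hide the treatment labels while checking the outlines.
2. For each cell, subtract the surrounding cytoplasmic intensity from the mean granule intensity, then multiply by total granule area. Keep cells without granules in the analysis as zeros.
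3. Divide each phospho-eIF2α band by its total eIF2α band, using exposures within the linear range.
4. Summarize each condition within each repeat. Your sample size is the number of independent repeats, since cells sharing a well also share its handling.
5. Compare the thapsigargin response with and without inhibitor for both readouts. Show the individual repeats, the size of the difference and its uncertainty.
6. Present representative images beside the blots, including the unstressed wells. Include the HuR and TIA-1 channels you already collected.
7. Write that the PERK inhibitor reduced thapsigargin-induced eIF2α phosphorylation and granule assembly, supporting dependence on PERK signaling. State the dose and timing, and make clear that the evidence is pharmacological.

The ordinary mechanism accounts for what you see. Thapsigargin stresses the endoplasmic reticulum, PERK phosphorylates eIF2α, and translation initiation slows, releasing mRNA from polysomes. Inhibiting PERK cuts off that supply of granule material.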